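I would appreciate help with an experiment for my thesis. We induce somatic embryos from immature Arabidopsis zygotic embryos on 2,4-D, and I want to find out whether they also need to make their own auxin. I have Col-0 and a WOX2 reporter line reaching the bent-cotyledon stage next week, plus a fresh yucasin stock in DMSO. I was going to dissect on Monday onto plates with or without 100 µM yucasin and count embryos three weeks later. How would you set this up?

Dissect on Monday, but hold back the yucasin until Tuesday. Immediate exposure can kill every explant, making a partial dependence on auxin synthesis look absolute. Thriving solvent controls would not reveal the mistake. One day without inhibitor lets the tissue survive and still leaves about five days before new embryo identity can be seen.

On Monday, day 0, put everything on solid B5 containing 2% sucrose and 4.5 µM 2,4-D. On Tuesday, divide the explants among plates of that medium with 50, 100 or 150 µM yucasin or solvent alone, all at 0.1% DMSO. Move the controls too. Do not expect 10–20 µM to lower yield in the presence of 2,4-D.

Keep a running record of which explants grow and which bleach and stop. On day 14, shift them to half-strength MS with 1% sucrose and no 2,4-D, and count embryos on day 21. Choose a dose that gives fewer embryos on living explants. Any zero remains inconclusive until you have confirmed survival.

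Image your reporter daily from day 5 through day 9. Controls should show faint cotyledon signal on day 6 or 7, brightening over the next day or two. At 150 µM, expect it to come on and then fade. That points to a need for synthesis in maintaining identity, though auxin made on Monday or despite the inhibitor might still help initiate it.

Then test specificity with L-kynurenine and by restoring IAA. In AHL15-induced cultures without 2,4-D, the working amounts are 20 µM of either inhibitor and 12–500 nM IAA. Your system is less sensitive, so titrate afresh.

The warning about death comes from a single laboratory, and its mechanism and dose range are unknown. A spare plate treated from Monday would let you check it yourself.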